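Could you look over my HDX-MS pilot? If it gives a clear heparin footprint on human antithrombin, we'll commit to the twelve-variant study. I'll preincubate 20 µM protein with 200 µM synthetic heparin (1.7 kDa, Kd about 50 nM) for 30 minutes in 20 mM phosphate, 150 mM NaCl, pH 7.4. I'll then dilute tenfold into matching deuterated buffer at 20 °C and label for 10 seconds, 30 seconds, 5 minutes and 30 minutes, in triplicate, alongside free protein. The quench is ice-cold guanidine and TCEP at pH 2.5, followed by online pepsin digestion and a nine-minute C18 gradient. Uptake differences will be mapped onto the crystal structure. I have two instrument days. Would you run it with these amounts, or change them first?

The first place your amounts could fail is the tenfold dilution, since occupancy during labeling is what counts. You'll have 2 µM antithrombin and 20 µM heparin, leaving about 18 µM free. Against a Kd of 50 nM, that gives 99.7% bound. Heparin affinity is sensitive to salt, and your phosphate adds ionic strength, so the quoted Kd may be optimistic. But it would have to weaken nearly twentyfold, to about 1 µM, just to bring occupancy down to 95%, which is unlikely in near-physiological buffer.

That occupancy is an average, and the complex will open and re-form during labeling. Still, each protein spends only about 0.3% of its time free, or five seconds of your longest exposure. That could limit the apparent size of very strong protection, but it won't erase a footprint.

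Could there be too much heparin instead? A secondary site would need a Kd below roughly 160 µM to be even 10% occupied. I can't exclude that for a polyanion, but at 1.7 kDa yours is presumably the specific pentasaccharide, too short to bridge proteins readily, and 150 mM salt suppresses incidental binding. At the quench, heparin could cling to the positively charged protein and impair digestion, but you have at most 20 µM of a short sugar competing with what is typically molar guanidine. Neither concern justifies giving up saturation.

For signal, an assumed 50 µL labeling reaction holds 100 pmol, which is ample. Four times, two states and triplicates make 24 injections, or 12 hours at an assumed 30 minutes each including washes, leaving room for mapping and blanks. What those figures don't guarantee is coverage. Antithrombin has three disulfides and up to four glycans, with Cys128 and Asn135 at or beside the heparin-binding helix D, so missing peptides there are a risk. Your TCEP addresses the disulfides, and binding also involves helix A and the N-terminal region, so the result doesn't rest on one peptide.

I'd run it with these amounts. I'm very confident of saturation and fairly confident of a clear footprint. Use your first undeuterated injection to confirm coverage around helix D, allowing for glycopeptides in the search, before starting the labeled series.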